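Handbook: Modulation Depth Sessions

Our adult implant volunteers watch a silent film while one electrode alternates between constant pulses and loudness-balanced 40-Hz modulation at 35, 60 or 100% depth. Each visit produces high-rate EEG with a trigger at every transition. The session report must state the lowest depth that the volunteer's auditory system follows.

1. Extract the modulated intervals for steady-state analysis. Transition responses usually vanish below full depth despite continued encoding, so fitting them overestimates thresholds or fails.
2. Interpolate across pulses in the opposite mastoid channel before filtering, because artifact also contains 40 Hz.
3. Record full-depth runs at 34, 37, 40 and 43 Hz, and plot unwrapped phase lag in degrees against frequency. Require slope/360 of 0.030–0.050 seconds, because artifact has almost no delay.
4. Apply Hotelling's T² to the intervals' complex 40-Hz coefficients to detect phase-locking.
5. Report the lowest depth with p < 0.05 as an upper bound, because weaker encoding can escape detection.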